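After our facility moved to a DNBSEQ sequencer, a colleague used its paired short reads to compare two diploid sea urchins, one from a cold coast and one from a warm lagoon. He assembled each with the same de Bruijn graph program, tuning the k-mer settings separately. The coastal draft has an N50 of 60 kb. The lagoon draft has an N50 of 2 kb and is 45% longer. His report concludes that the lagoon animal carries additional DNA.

The conclusion is premature. Whichever instrument supplies the short reads, slightly different settings can break up an assembly at heterozygosity near 1% or above. The broken version can swell by about half with repeated allelic pieces while omitting true sequence, so its length cannot be read as genome size.

He should begin with each animal's raw k-mer spectrum, estimating haploid size and heterozygosity. Next he should assemble each over a range of settings, including immediate neighbors, and sum the lengths above 200 bp and above 1 kb. Sharp shrinkage marks a suspect draft, which trimming will not cure.

The essential test is to map each animal's reads onto its drafts, remove duplicates, call variants, and divide SNPs by length. Genuine extra DNA should be reflected in the k-mer size estimate. Split alleles instead divide the reads between them, pushing depth and apparent heterozygosity below expectation. He should retain contiguous drafts consistent with the spectra.

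Given a trusted reference of length R, he can align a draft of length A, find the missing reference fraction m, and calculate the expanded share as [A − R(1 − m)]/A. He should also tally gene models lacking transcript or protein evidence, which shattering can multiply severalfold even when BUSCO duplication stays low.

Important gene families need comparison with each animal's best draft at 98% identity, with each reference base counted once, and at about 80% for collapsed paralogs. More length with less depth and heterozygosity points to expansion, and the converse to collapse. Less depth with more heterozygosity can mean both and calls for inspecting repeats. These errors can cancel in total length.

Lastly, he should test functional enrichment between drafts of the same animal, applying a 1 kb cutoff throughout and false-discovery correction. Every significant category is an artifact. Support for these magnitudes is limited, and his own reruns must show how urchin data behave.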